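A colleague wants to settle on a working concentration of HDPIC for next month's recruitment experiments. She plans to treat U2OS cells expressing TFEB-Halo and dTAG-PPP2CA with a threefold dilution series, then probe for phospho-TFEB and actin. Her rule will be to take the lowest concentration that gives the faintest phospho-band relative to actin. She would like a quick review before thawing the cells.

Her rule could simply select the dose that removes the most TFEB. In this system, more HDPIC leaves less TFEB-Halo, and the faster-running form that signals dephosphorylation does not appear. The loss occurs even with inactive phosphatase. Actin cannot correct for the disappearance of one particular protein, and substituting PhosTAC7 will not help, because it depletes the fusion too.

She should retag before she titrates. TFEB-dTAG with bromoTAG-PPP2CA, bridged by BDPIC, gives dephosphorylation at 100 nM for two hours.

She also needs a different selection rule, which will serve for other targets as well. At each dose, she should measure total target, including all bands and any smear, and divide the phospho-signal by it. Vehicle samples and cells carrying the inactive PPP2CA mutant H118Q belong in the same experiment. A dose qualifies when it produces a shift or a lower ratio that depends on both compound and active enzyme.

My recommendation is to drop the HDPIC series and centre a BDPIC series on 100 nM in the retagged cells.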